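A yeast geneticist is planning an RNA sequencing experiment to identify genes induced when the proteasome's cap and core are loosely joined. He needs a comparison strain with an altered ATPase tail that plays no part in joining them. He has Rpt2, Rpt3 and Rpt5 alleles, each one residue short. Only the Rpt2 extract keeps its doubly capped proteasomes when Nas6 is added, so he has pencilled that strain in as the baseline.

Subtracting a baseline cancels any response it shares, so this tail must really be uninvolved. His gel shows only that losing one residue causes no detectable dissociation. That edit sensitizes Rpt3 and Rpt5 proteasomes, but it understates Rpt2's role. Hence the deciding allele must lack all three HbYX residues, a deletion that preserves enough 26S to test. Before sequencing, he should build it and compare native immunoblots with and without Nas6 in ATP. The expected mild release of caps would show that Rpt2 contributes too, making wild type the safer baseline.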